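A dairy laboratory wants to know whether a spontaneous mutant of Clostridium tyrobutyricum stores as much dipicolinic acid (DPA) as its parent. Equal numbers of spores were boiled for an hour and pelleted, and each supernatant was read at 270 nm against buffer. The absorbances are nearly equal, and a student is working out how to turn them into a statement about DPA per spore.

Boiled absorbance is a sum, A = D + B, where D comes from heat-released DPA and B from everything else, including nucleotides and proteins. Buffer blanking leaves B intact. Equal sums therefore permit D ≈ 0 in a mutant with large B.

Estimate B separately for every preparation from an equal aliquot held at 37°C for the hour, giving D ≈ boiled − unboiled. Because heating can release other absorbers, and unboiled samples can contain leaked DPA, confirm by terbium fluorescence on both supernatants against DPA standards. How often B is large in this species is unknown, so measure it.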